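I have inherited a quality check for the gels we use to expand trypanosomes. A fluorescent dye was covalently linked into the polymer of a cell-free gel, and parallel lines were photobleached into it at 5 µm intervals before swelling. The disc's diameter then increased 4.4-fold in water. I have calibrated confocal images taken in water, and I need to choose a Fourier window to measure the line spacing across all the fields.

Multiplying by the gel factor can mislead when the repeat belongs to a biological structure, such as a microtubule corset, which may expand differently from its surroundings. Here the lines are marked in the polymer itself, and there are no cells. The pattern and the diameter therefore report the swelling of the same material.

I will use the ordinary prediction, 5 × 4.4 = 22 µm, and set a window of about 20–24 µm. For each field, I will take the peak perpendicular to the lines and report its reciprocal frequency as the spacing.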